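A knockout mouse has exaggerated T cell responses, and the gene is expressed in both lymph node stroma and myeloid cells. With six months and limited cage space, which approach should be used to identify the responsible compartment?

Use reciprocal bone marrow chimeras. They can separate the compartments in about three months, whereas breeding conditional knockouts would probably consume all six.

1. Make WT into WT, KO into WT, WT into KO and KO into KO groups, using CD45 congenic markers. Five or six mice per group, plus three left unimmunized, needs about eight cages. Add unirradiated WT and KO mice, so the matched groups show whether the phenotype survives irradiation.
2. Give B6 hosts two doses of about 5 Gy, three to four hours apart and adjusted to your irradiator, followed by 5 million marrow cells.
3. Confirm myeloid chimerism at eight weeks, then transfer marked wild-type TCR transgenic cells and immunize, so that the responding T cells are identical across groups.
4. Compare each group's total node counts with its own unimmunized controls. Irradiated knockout hosts may fail to trap lymphocytes even when intact knockouts trap normally, which could hide or reverse the phenotype.
5. Repeat the informative comparisons in the remaining time.

Provided nodes swell comparably, if the exaggerated response follows knockout marrow, the source is hematopoietic, probably myeloid. If it follows the knockout host, it is radioresistant, and intermediate responses in both suggest a shared contribution. Langerhans cells and some macrophages survive irradiation, so check their origin at harvest before calling a host effect stromal. If swelling fails, the stromal contribution is unresolved, so try coculturing WT or KO stroma with T cells and dendritic cells, though this can exaggerate suppression.

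Conditional deletion is the better choice if floxed mice are already crossed to suitable drivers, such as Ccl19-Cre for fibroblastic stroma or CD11c-Cre for dendritic cells. Otherwise, let the chimeras tell you which single cross deserves the cage space.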